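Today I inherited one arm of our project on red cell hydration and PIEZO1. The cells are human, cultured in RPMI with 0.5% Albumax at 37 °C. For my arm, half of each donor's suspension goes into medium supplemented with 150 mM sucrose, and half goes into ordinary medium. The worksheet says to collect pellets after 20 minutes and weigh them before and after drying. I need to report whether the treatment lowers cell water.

Twenty minutes in this medium gave me pause. With 1 µM Yoda1, I would have to wait about 6 hours and sample again at 24, because shrinkage then depends on potassium loss exceeding sodium gain. That develops slowly in RPMI, probably owing to its low calcium.

My treatment is sucrose, however. It stays outside the cells and draws water out directly, within seconds. No calcium entry or Gardos channel opening is required, so the worksheet allows ample time and I'll follow it.

I'll spin both halves at 20 minutes in preweighed tubes, keeping each in its own medium, since an isotonic wash would let the shrunken cells swell again. Then I'll remove the supernatant, weigh the pellets and dry them to constant mass. Water content is (wet mass − dry mass)/dry mass, after correction for trapped medium, including the sucrose it leaves behind. I'll compare the halves within each donor and take a lower value in sucrose as dehydration.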